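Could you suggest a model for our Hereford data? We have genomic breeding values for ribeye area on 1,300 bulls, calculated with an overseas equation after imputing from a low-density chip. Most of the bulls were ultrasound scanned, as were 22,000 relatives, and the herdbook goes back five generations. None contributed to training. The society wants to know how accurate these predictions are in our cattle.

Estimate the genetic correlation between prediction and ribeye area using two-trait REML with your pedigree. Crucially, leave both residual variances free, along with their covariance, since scanned bulls supply both records. A marker sum looks perfectly heritable, but miscalled genotypes and wrong parents add variation the herdbook cannot explain. Calling that variation genetic should lower the correlation, whereas ignoring positively correlated residuals should raise it. That reasoning is theoretical, so compare a constrained run. Start the prediction's residual at 5% or more of its variance, and fix it near zero only if it converges there.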